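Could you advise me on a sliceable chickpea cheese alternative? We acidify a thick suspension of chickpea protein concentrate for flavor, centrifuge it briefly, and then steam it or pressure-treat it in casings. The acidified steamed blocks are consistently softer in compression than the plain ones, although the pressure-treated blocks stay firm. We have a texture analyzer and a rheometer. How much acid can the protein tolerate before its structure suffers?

Before setting an acid limit, find out whether the soft blocks contain holes. Acid can turn the raw mix into a weak gel that keeps its bubbles through a short spin. Steaming coarsens them and pressure shrinks them, so hardness can mislead you in every batch. This pattern comes from other pulses and rests on visual evidence, so check it in chickpea.

1. Measure the raw mixes in oscillation. A loss modulus below the storage modulus, G′, warns that air may stay trapped.
2. Measure G′ of the finished blocks at 1 rad/s, using a roughened plate and a strain within the linear range.
3. Compress matching cores twice for hardness and cohesiveness, the second force area divided by the first.
4. Cut and photograph blocks from every recipe.

Lower hardness and cohesiveness with steady G′ and larger holes point to defects. In that case, try degassing before gently stirring in the acid. That remedy is unproven, so confirm that holes diminish and firmness returns. If G′ and hardness both drop in blocks without visible holes, limiting the acid makes sense.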